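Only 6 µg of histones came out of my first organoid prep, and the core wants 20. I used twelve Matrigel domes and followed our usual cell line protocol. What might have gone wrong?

Most likely you had too few cells. Domes are mostly gel and lumen, and a million cells contain only about 6 µg of histones, so your prep may have worked reasonably well. I'd consider these in order:

- The input was low. Dissociate and count a spare dome, then aim for 5 to 10 million cells. At your current yield you need 40 domes, so grow about 50.
- Matrigel carried over, hindering pelleting and lysis. Use Cell Recovery Solution for 30 to 60 minutes on ice, then wash twice in cold PBS, until no glassy layer remains.
- The organoids lysed poorly. Break them up briefly with TrypLE and check for free nuclei with trypan blue before adding acid.
- Histones were lost during precipitation. Extract in just 100 to 200 µL of 0.2 M sulfuric acid, precipitate overnight on ice in 33% TCA, and rinse the tube walls when redissolving, since histones form a film there.

The count is your quickest test. If twelve domes hold one or two million cells, simply scale up. If they hold five million or more, save each fraction and blot for H3 to locate the loss. Precoat harvesting plastics with BSA, because organoids stick, and wash it away before lysis.

Before expanding, run 1 µg on a Coomassie gel and show the core. A few micrograms of clean histones often suffice for bottom-up analysis.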